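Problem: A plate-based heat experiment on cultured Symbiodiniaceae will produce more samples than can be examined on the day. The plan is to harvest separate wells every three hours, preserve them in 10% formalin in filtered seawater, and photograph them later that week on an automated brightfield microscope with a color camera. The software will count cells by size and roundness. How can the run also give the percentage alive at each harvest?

The usual response is to settle for counting intact outlines, on the grounds that formalin has killed everything. That throws away usable information, because these symbionts still respond to trypan blue according to their condition before fixation. Those fixed alive remain golden-brown, and those already dead take up the blue.

To recover the percentage, fix healthy and heat-killed cells alongside the harvests and store them together. Stain samples and controls with 0.16% trypan blue for five minutes, staggering the additions so that the last wells do not sit in dye while the first are photographed. Use the controls to set the software's color classes, and check some images by eye. Size and shape should decide whether an object is a symbiont, while color decides how it is scored. For each well, calculate 100 × brown/(brown + blue). Multiple images of one well count as a single observation.

Any claim that the cells can resume growth requires unfixed wells. For this run, keep the preservation schedule and plot the brown percentage as estimated viability at fixation.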